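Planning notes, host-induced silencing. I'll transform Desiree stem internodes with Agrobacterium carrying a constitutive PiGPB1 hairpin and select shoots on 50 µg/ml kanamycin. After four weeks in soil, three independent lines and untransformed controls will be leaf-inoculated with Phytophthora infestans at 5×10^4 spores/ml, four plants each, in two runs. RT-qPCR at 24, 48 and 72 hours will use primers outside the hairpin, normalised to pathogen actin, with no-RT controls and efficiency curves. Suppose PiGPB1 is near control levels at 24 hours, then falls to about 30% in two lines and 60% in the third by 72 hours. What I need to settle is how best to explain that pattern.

The controls are untransformed, so they lack the tissue culture history as well as the hairpin. Could that history lower PiGPB1? It would have to alter one pathogen transcript relative to pathogen actin, in three independent lines, after four weeks in soil. That is unlikely, since insertion effects and somaclonal changes differ between lines, and simply having less pathogen is corrected by normalisation. The primers also exclude the hairpin's own RNA.

The best explanation is host-induced silencing. The lag fits the time needed to establish infection, take up small RNAs and deplete existing transcript. Knockdown reaches about 70% in two lines and 40% in the third, probably reflecting different hairpin expression.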